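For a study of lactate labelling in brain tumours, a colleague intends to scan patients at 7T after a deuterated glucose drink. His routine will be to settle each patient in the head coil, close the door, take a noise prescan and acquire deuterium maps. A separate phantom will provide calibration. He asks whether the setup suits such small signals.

Most people would add averages or perhaps turn off the lamps. Averaging lengthens the examination, and the light switch probably leaves some noise. Lighting can add deuterium receive noise, and shutting off its main breaker reduces it. That experience comes from one suite, with the cause and the benefit for lactate estimates still open. He should clear the switching with facilities, ensure that safety systems and patient monitoring remain available, and forewarn patients. I would approve the plan with the breaker off for prescans, maps and phantom, and restored before patients come out.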